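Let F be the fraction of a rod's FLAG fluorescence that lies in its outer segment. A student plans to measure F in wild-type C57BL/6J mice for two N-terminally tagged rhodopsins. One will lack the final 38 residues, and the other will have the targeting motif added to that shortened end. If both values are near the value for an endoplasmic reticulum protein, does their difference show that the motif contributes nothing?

The cut also removes the lysine flanking the last transmembrane helix, so write delivery as F(lysine, motif), with 1 meaning present.

In wild-type mouse rods, tailless rhodopsin needs both. Thus F(0,0), F(0,1) and F(1,0) are low, while F(1,1) is roughly one third.

The student's difference, F(0,1) − F(0,0), is consequently near zero although the motif works. Its activity appears in F(1,1) − F(1,0).

Add a short native lysine-containing stub and a lysine-plus-motif construct, measure all four, and use that second difference to judge the motif.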